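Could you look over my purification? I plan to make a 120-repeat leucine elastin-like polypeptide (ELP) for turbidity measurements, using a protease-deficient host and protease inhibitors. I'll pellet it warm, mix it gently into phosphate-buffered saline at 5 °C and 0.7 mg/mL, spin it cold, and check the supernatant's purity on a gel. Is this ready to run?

Degradation is the usual fear with a disordered protein, but your host and inhibitors address that.

You do discard a fraction, which costs product whenever the target lingers in it. Rinsing roots, for instance, strips off clumping bacteria and makes good colonizers look poor. Here, loss would require the ELP to stay aggregated in the cold. Leucine chains of about 20 repeats can do that, especially above 0.4 mg/mL, and call for brief warming and sonication on ice before the spin. Findings are mixed, so check recovery if you ever use one.

Yours has 120 repeats, however, and leucine chains of 80–160 redissolve in this buffer at your concentration. Mix gently, spin cold and run your gel as planned.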